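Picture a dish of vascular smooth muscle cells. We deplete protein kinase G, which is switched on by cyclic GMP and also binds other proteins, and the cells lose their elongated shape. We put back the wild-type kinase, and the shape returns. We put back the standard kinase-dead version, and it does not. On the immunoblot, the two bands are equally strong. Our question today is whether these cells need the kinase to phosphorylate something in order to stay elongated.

You cannot tell yet. An active-site substitution can also disturb conformation or partner binding, and equal bands reveal neither. So disable the enzyme by other routes. Change a single residue that contacts cyclic GMP, and separately remove the catalytic domain while keeping the interaction region whole. Match expression, measure each variant's activity, and score shape again. One verified inactive variant that rescues argues that catalysis is dispensable, even though the standard mutant failed. If they all fail, a catalytic requirement becomes more plausible, but you have not proved it.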